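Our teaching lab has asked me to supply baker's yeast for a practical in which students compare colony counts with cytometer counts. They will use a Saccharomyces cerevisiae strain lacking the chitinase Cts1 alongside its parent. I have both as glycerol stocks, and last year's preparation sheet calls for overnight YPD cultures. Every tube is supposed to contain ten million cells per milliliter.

Colonies and cytometer events both count particles, however many cells each contains. Since cts1 daughters tend to remain attached, the students' two counts could agree while both were several times too low.

What I know from Candida albicans is that such a defect can depend on the culture conditions. Its cht3Δ/Δ mutant clusters in YPD broth at 30°C and 37°C, yet seems to separate on Winge agar at 30°C. That evidence is thin and may not transfer to another species, so I need a pilot.

I'll follow the Candida schedule for both strains, pouring plates with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). They get 24 hours at 30°C, a fresh streak for 14 hours at that temperature, and then go directly into PBS for washing. I'll skip any broth step, which could undo the benefit.

Next I'll tally cell bodies across a few hundred particles per strain, with YPD-grown mutant for reference. If mutant and parent have similar cells per particle, I'll fill the tubes. If clumps remain, I'll set concentrations by counting cell bodies microscopically.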